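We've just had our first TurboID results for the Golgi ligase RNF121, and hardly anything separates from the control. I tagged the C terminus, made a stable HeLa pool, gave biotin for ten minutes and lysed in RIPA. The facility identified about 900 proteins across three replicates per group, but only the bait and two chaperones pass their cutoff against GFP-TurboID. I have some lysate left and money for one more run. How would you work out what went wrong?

My best bet is too little specific labeling. Blot your leftover lysates with streptavidin-HRP (block with BSA) and a tag antibody, alongside parental HeLa.

A weak bait smear suggests low expression, so sort the pool and try 50 to 500 µM biotin for 30 to 60 minutes. A much stronger GFP smear means the control is masking hits, so use expression-matched, Golgi-anchored TurboID.

Next, stain for the tag, GM130 and calnexin, since chaperones hint at misfolding or ER retention. Check that the tag should face the cytosol, and move it if topology or localization is wrong.

Ask the facility for unfiltered intensities, because proteins absent from controls sometimes get discarded.

Spend the last run only once you see Golgi labeling, and include a RING mutant to preserve substrates.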